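A fly geneticist would naturally assume that an ovary region unstained for Vasa has no germ cells. But a standard antibody recognises only the *melanogaster* protein, and early germ cells in hybrids may show only the *simulans* version. Occupied regions look vacant. In general, a negative result covers only the forms your detector accepts.

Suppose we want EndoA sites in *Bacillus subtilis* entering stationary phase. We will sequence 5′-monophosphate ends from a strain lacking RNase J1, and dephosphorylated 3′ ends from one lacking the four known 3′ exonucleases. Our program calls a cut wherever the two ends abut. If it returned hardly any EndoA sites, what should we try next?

Before sequencing deeper, notice that every call depends on catching one chemical form, and more reads won't supply a form that is excluded. Ligation is our species-specific antibody, and EndoA's 5′-hydroxyl is the *simulans* protein. We would be declaring cut RNAs uncut.

The flies take us that far, but there is something extra here that you have to know. Without J1, an unidentified activity removes two nucleotides from hydroxyl ends and leaves a monophosphate. Call the first nucleotide after the cut +1, and the peak lands at +3. The ends no longer abut, so our program discards them.

Search the same data again, then, allowing a two-nucleotide gap, and inspect gaps of four or more, because trimming can repeat. Next, map the original 5′ ends by cDNA circularization, which ignores phosphorylation. Those should abut the 3′ ends. Finally, delete EndoA, which should remove both original and shifted ends after normalizing to local RNA abundance.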